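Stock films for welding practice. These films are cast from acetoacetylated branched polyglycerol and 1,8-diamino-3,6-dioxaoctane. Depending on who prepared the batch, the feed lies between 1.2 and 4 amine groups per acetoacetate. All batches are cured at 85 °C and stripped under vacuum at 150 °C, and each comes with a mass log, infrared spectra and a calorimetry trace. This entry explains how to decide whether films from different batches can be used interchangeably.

1. Check the diamine, because it determines whether the original excess matters. Singly attached 1,3-diaminopropane apparently forms a six-membered aminal that outlasts stripping without crosslinking, lowering Tg even at stoichiometric nitrogen content. Here the spacer has eight atoms, so the ring would have 8 + 3 = 11. That closure is unfavorable, and the ordinary procedure applies.
2. Confirm that each film reached constant mass. As surplus diamine leaves, transamination converts pendant amines into bridges between chains.
3. Look for enamine bands near 1649 and 1597 cm⁻¹ and loss of the bands at 1739 and 1714 cm⁻¹, which together show that the acetoacetate has reacted.
4. Compare Tg values measured at the same heating rate. They should lie on a plateau across these feeds.
5. Return any film with a low Tg to the vacuum oven and remeasure it, since incomplete removal of diamine or solvent is the likely cause.
6. Pool batches whose Tg and swelling agree within normal repeatability. A high starting feed is no reason to reject one.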